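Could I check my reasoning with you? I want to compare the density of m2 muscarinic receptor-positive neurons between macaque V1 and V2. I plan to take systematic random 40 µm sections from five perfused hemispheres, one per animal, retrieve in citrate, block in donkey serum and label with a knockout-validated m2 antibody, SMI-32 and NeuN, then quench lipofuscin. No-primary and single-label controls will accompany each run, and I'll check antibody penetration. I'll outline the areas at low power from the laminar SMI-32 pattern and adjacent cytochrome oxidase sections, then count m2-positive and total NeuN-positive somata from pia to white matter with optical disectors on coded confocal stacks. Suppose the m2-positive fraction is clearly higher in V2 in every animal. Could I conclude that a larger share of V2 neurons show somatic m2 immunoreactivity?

What gets counted here is fluorescence within a NeuN-defined cell body, so I am asking whether V2 could score higher even if the true shares were equal. Lipofuscin can mimic somatic labelling in macaque cortex and vary between areas, but you quench it, and any residue would appear in the no-primary sections. Bleed-through from SMI-32 could favour V2, with its prominent labelled pyramidal cells, but the single-label controls would expose that. Knockout validation makes off-target binding an unlikely explanation.

Neuropil labelling gives me more pause. The m2 receptor is present on axons and dendrites, with dense bands in V1, and these could obscure faint somata or outline negative ones. That would be troublesome in widefield images. Confocal stacks with NeuN, however, let you follow each soma through its depth and largely separate it from neighbouring processes. Some borderline cells will remain, but I doubt they would produce a clear difference across the full cortical thickness. Incomplete antibody penetration could also hide cells, and you already check for it.

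Next I consider the sampling. Boundaries drawn from m2 itself would make the comparison circular, but yours come from SMI-32 and cytochrome oxidase. Larger somata would be overrepresented in simple profile counts, which optical disectors avoid. Sampling from pia to white matter prevents a favoured layer from driving the result, and shrinkage largely cancels when both counts come from the same volume.

Finally, V1 packs in more neurons than V2, so a higher fraction in V2 need not mean more positive cells per cubic millimetre. Your proposed conclusion concerns the share, however, and makes no claim about absolute density, total receptor abundance or function. The different denominators therefore do not undermine it.

I am fairly confident that the risk of an artefactual difference is low, and I would go ahead as planned. A clearly higher fraction in all five animals would support your conclusion that a larger share of V2 neurons show somatic m2 immunoreactivity.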